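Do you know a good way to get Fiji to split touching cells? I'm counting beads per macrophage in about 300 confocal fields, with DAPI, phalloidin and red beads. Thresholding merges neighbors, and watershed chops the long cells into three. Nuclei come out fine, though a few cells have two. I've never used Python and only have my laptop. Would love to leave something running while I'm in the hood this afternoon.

Use marker-controlled watershed from MorphoLibJ, with your nuclei as seeds. It grows one region per nucleus, so long cells stay whole, and it runs happily on a laptop. Enable IJPB-plugins under Help, Update, Manage Update Sites, then restart.

Open the macro recorder and work through one field, projecting first if it's a stack. Blur DAPI with a sigma of about 2 pixels, threshold it and run Connected Components Labeling. Threshold phalloidin generously and fill holes to make a mask. Run Marker-controlled Watershed with blurred phalloidin as input, labeled nuclei as markers and that mask, then remove border labels. Binucleate cells will split in two, so merge close nuclear pairs with a small morphological closing before labeling, or correct those few afterward.

For beads, run Find Maxima with Single Points output and divide by 255. Measure that image against your cell labels with Intensity Measurements, where mean times pixel count gives beads per cell. If beads clump, divide red area by the area of one bead instead. Projections will also count beads sitting on top of cells.

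Paste the recording into Process, Batch, Macro, replacing specific filenames and saving a table and label image per field. Check ten fields by eye, then plug in, disable sleep and let it run.

If the outlines disappoint, try CellProfiler's IdentifySecondaryObjects with Propagation, which also needs no coding.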